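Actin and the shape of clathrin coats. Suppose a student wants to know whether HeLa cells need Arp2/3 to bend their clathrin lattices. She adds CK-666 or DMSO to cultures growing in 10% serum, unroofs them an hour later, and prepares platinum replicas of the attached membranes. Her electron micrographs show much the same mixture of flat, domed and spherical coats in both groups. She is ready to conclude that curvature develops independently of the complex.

That conclusion is premature, because plenty of branched actin survives CK-666 in 2–10% serum. She should hold the cells in 0.1% serum for about 18 hours, then apply 200 µM drug for 4 hours, still in 0.1%. Since starvation alone favors flat lattices, the comparison must be with equally starved cells given matching DMSO. Before classifying shapes, she should score the fraction of lattices contacting branched networks in the micrographs themselves. Controls should retain networks, and most treated lattices should lack them. Otherwise, unchanged curvature leaves her question unanswered.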